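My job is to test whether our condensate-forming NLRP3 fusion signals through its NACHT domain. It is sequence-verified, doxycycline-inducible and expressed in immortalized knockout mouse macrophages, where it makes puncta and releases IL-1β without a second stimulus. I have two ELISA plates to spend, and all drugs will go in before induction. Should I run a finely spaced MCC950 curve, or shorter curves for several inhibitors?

The first thing anyone would ask is whether cloning altered the drug's binding site, and the sequencing rules that out. What gives me pause is how the protein gets switched on: a tag drags many copies together. If a compound inhibits by keeping each copy folded shut, then contacts that prise the copies open could defeat it. Sequencing would never reveal that.

MCC950 keeps NACHT shut, and our condensates probably loosen it, although that explanation rests on pharmacology and hasn't been measured directly. With this type of fusion in these cells, I should expect roughly vehicle-level IL-1β all the way from 0.1 to 10 µM. Fine spacing would buy me a beautifully defined flat line, and I might report that the tag simply brings pyrin domains together.

That would be unjustified. Clustering that makes wild-type NLRP3 trigger-free can also make it MCC950-resistant, however early I dose, while other inhibitors still work. I'll take the shorter curves.

Beside three MCC950 doses, I'll run oridonin at 0.5–2.5 µM, RRx-001 at 0.1–0.5 µM and CY-09 at 1.5–6 µM. They go in 30 minutes before LPS and doxycycline, with harvest about 11 hours later and results expressed as a percentage of each construct's vehicle. R258W cells will tell me whether the MCC950 works on this schedule, and a trimerized pyrin domain will flag doses acting outside NACHT. I'll reserve wells for a Walker A version of the fusion too. If activity needs ATP binding and falls with the other drugs, I'll call it NACHT-dependent, whatever MCC950 does.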